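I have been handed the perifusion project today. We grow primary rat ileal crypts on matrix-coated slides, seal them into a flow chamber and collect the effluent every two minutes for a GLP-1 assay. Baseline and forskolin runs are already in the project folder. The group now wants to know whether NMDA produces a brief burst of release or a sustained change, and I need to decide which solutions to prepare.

My instinct is to leave magnesium out of every reservoir, since it blocks the channel at rest. But established crypts can come off their support quickly without it, probably because integrins need it and calcium is a poor replacement. The fact that GLUTag cells cope tells me nothing about these slides. Under flow, shed cells could reach my fractions and mimic a burst, while their loss could resemble desensitization.

I will therefore start with 1.2 mM MgCl₂ everywhere, including the rinses. The detachment warning has never been quantified, so I need my own check. I will run spare slides at 1.2, 0.6, 0.3 and 0.1 mM for the full duration at our working flow rate, photographing identical fields at each end of the run. I can use the lowest level at which crypt counts, LDH leakage, baseline output and the forskolin/IBMX response all resemble those at 1.2 mM.

For the real runs, I will spin the fractions before freezing them and inspect every slide. If the trace stays flat, I must remember that residual block could be hiding functional receptors.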